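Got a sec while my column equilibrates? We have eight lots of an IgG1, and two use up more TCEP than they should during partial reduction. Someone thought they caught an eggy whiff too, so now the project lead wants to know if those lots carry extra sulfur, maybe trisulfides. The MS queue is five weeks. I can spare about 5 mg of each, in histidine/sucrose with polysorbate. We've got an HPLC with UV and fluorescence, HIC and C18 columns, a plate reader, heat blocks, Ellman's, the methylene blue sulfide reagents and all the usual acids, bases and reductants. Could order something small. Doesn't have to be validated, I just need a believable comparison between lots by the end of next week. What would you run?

I'd release sulfide with mild DTT and measure it by monobromobimane fluorescence on your C18. Trisulfides give sulfide under these conditions and ordinary disulfides don't, whereas hot alkali attacks both. Order the bimane today.

1. Exchange 1 mg of each lot into degassed 100 mM Tris, 1 mM EDTA, pH 8.5, at 2 mg/mL.
2. Treat triplicate 100 µL portions with 1 mM DTT for 30 minutes at room temperature, tightly capped with minimal headspace.
3. Add bimane to 5 mM, leave for 30 minutes in the dark, then acidify and remove the protein by precipitation or spin filtration.
4. Run a water/acetonitrile gradient with 0.1% TFA, exciting at 390 nm and reading at 475 nm. Identify the product using fresh 0.5 to 20 µM sulfide standards processed identically.
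5. Include reagent blanks, samples without DTT and a spiked good lot. One trisulfide per ten antibodies gives at most about 1.3 µM sulfide.

Higher DTT-dependent sulfide in both suspect lots on two separate days would be convincing evidence of extra sulfur, consistent with trisulfides. Save the rest for nonreduced peptide mapping.

If the bimane is delayed, reduce 1 mg portions with zinc acetate present and no EDTA, wash the pellet free of DTT, and develop with methylene blue, accepting lower sensitivity. Don't substitute TCEP, which captures the sulfur.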